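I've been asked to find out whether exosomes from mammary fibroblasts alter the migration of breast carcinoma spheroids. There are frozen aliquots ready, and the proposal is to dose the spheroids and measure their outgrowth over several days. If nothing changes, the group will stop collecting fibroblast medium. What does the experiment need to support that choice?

Outgrowth comes from cells crawling away from a spheroid while releasing vesicles of their own, so my aliquots will arrive on top of an existing supply. In diffuse midline glioma, a sibling clone's exosomes don't measurably shift untreated spheroid migration, although they partly reverse the slowing caused by the release inhibitor GW4869.

Unless addition alone clearly works, I should therefore run four parallel arms, with DMSO or GW4869 each receiving exosomes or a mock isolate of unused medium. I'll confirm that the dose cuts vesicle release and spares viability, maintain it throughout, and express daily migrated area relative to starting area. A clearly bigger exosome gain under the drug would mean that the preparation supports inhibited cells in a way that addition alone misses.

Is this sure to work? No. I can rely on partial rescue in those glioma siblings, grown serum-free with growth factors. With fibroblast donors and breast recipients it is only worth trying, and comparing the gains is my check. I'll reserve enough aliquots for all four arms before we stop collecting.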